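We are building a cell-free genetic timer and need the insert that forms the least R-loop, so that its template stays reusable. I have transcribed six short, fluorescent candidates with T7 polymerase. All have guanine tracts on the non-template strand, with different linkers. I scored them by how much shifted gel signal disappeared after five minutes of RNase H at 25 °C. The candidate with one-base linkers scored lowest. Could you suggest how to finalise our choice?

Your apparent winner may just make the R-loops that are hardest to digest. One-base linkers favour a very stable G-quadruplex in the displaced strand, and such R-loops can partly survive your treatment. Your score treats that occupied template as free.

First, return to the scans and rerank the candidates from their no-enzyme lanes. Express the faster and slower R-loop bands together as a percentage of total lane DNA, at matched transcription times.

Next, verify the bands for your finalists. Both should be absent with 1 mM ITP and 4 mM GMP replacing GTP. With 7-deaza-GTP and GMP, the faster one should remain alone. Include quadruplex-only DNA, annealed from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. Do not score anything that runs with it or survives the inosine substitution without more evidence.

Finally, since reports of resistance disagree, check your own enzyme over several digestion times at 25 °C and 37 °C. Choose the insert with the lowest verified total before digestion.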